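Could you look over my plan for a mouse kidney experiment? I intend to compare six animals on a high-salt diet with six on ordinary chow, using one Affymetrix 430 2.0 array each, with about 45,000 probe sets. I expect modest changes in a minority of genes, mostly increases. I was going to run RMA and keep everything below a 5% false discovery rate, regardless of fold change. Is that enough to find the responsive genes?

Inspect M-versus-A plots after RMA, and if they bend, apply global rank-invariant set normalization before testing. RMA can leave a skew that depends on intensity. It is typically small, but correcting it can bring in new genes or eliminate most of a list like yours, which has no fold-change floor.

1. Strip the control probe sets from your log2 matrix, leaving N rows. Calculate each row's reference r by averaging its middle six values.
2. Plot the difference between diet means against their average. Then, for each array x, plot M = x − r against A = (x + r)/2. Continue if the trends leave zero.
3. Choose about 5,000 invariant rows, as a few hundred give unstable curves. One option is to rank rows within arrays, discard the (N − 5000)/4 with the greatest rank variance, and re-rank the remainder, for four rounds altogether.
4. Using those same rows for every mouse, fit that array's lowess curve f(A) to M with span 0.25. Make sure it follows the points, and move toward 0.5 if their intensity coverage is patchy.
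5. Interpolate to all rows and calculate x − f(A). This preserves fold changes even when increases outnumber decreases, as you anticipate.
6. Set the two versions side by side for replicate variance, known salt-responsive genes and significant hits. Variance usually falls, but some of that fall, like the straighter plots, is built into the fitting and cannot tell you which hits are true.

A bend between diets could be a measurement distortion or a real response that varies with transcript abundance, with distortion the stronger candidate because such bends also occur between replicates. Correction removes either, so use qPCR with external standards on any gained or lost gene that matters to you.

If the initial plots are flat, follow your original plan. Otherwise, test the corrected matrix and base your conclusions on what holds up there.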